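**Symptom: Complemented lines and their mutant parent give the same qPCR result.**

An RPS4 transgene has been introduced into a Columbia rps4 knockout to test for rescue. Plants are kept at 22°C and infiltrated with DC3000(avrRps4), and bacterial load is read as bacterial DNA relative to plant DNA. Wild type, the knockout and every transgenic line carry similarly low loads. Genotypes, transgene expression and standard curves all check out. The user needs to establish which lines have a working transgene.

The telling detail is the Columbia background combined with 22°C. Under those conditions, SNC1, a temperature-sensitive gene particular to this accession, helps cover for missing RPS4. The transgene then has no defect to rescue, and better primers cannot reveal one. Just two degrees more can make the parent fully susceptible while wild type stays resistant.

**Remedy:** Regrow all lines at 24°C, measured at the leaves, and keep them there throughout infection. Leave lighting and humidity unchanged. Include empty-vector bacteria for every line, and express protection as mean log10 load with empty vector minus mean log10 load with avrRps4. A working transgene lifts protection from the parent's level toward that of wild type.

**If the controls still match:** When both are well protected, try slightly warmer conditions before concluding that RPS4 is redundant. When neither is protected, suspect the inoculum or overheating, since resistance collapses by about 28°C.

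**Caution:** Not every laboratory sees this shift. Verify that wild type and the parent separate in your chamber before scoring transgenic lines.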